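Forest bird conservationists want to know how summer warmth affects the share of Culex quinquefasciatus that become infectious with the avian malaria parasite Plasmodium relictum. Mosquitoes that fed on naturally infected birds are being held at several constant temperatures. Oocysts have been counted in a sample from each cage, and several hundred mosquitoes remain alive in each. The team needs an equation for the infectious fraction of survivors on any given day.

Consider what must happen before a dissected mosquito shows gland sporozoites.

First, parasites must establish oocysts, which happens with probability O. Second, that established infection must be one that ever reaches the glands, with conditional probability C. Third, a successful infection must have finished developing by day t, with probability F(t). Multiplying gives

p(t) = O × C × F(t).

Mortality is treated separately because only survivors are dissected.

As time passes, F approaches one and p approaches O × C. Reading oocyst prevalence as eventual infectiousness therefore assumes C = 1. Yet heat can keep harming parasites after establishment. For Plasmodium falciparum in laboratory Anopheles gambiae, C is near one in moderate conditions but drops above 28 °C, to roughly a seventh at a constant 30 °C. That figure has limited support and cannot be transferred to bird malaria, so the team must measure its own C at each temperature.

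To obtain F, let each oocyst finish independently by day t with probability G(t), a cumulative gamma distribution. If loads follow a negative binomial with mean parameter μ and dispersion k, the chance of at least one finished oocyst is 1 − (k/(k + μG(t)))^k. Restricting this to nonzero loads gives

F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k].

Midguts thus inform O, μ and k, while only glands reveal C and G. Dissect 10–60 mosquitoes daily per temperature until gland prevalence levels off, using larger samples and one-degree spacing near the extremes. Fit oocyst counts and gland results together, with gland positives binomial with probability p(t). Begin with separate fits for each temperature, then choose pooled curves, such as distinct logit-quadratics for O and C.

Finally, compare fitted C with the plateau divided by oocyst prevalence. A low curve that keeps rising reflects slow development, while one that stays flat reflects failed conversion. The result describes sporozoite presence, leaving transmission per bite unmeasured.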